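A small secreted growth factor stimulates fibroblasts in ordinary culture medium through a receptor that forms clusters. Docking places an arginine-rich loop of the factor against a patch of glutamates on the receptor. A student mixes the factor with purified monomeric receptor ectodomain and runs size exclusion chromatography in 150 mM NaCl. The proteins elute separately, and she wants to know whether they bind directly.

The interface pairs opposite charges and has lost the avidity of clustering.

1. Would 50 mM NaCl preserve it? It might not, because even 10 mM can screen such contacts enough for separation. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run in that. These thresholds are tentative, so titrate upward afterward.

2. What if free factor sticks to the resin? Accept the loss, and judge binding by co-elution against single-protein runs.

3. How should she check for artifacts? She should use column-free native mass spectrometry near 5 mM ammonium acetate.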